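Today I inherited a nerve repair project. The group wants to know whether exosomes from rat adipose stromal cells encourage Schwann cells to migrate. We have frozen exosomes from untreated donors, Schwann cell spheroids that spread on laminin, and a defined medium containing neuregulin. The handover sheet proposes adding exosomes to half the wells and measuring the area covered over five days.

What would I learn if both halves spread equally? Very little, since Schwann cells release exosomes too, and neuregulin already encourages them to move. I need to create a shortage and see whether the donor material fills it.

I will begin by titrating GW4869 around 10–20 µM, checking five-day viability and vesicles released per cell. Partial suppression is all I expect, because other production routes remain. If no tolerated dose reduces release, this design cannot answer the question.

Next I will split both inhibited and DMSO-matched spheroids between plain liposomes and exosomes. I will dose 10 µg/mL of exosomal protein at plating and every 48 hours, maintain the drug, and divide each daily area by its starting value.

My main readout is the gain from exosomes under inhibition. Across independent runs, I will test whether it exceeds their gain under vehicle.

Support for this approach comes from a few tumour cultures, so I must verify it here. GW4869 also alters ceramide metabolism, and slowing without rescue would send me to Rab27a knockdown.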